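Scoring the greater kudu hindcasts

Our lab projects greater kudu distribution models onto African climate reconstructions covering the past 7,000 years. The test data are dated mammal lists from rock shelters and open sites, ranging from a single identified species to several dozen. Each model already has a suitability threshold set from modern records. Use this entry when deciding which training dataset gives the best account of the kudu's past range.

1. Rank models on all sites, then at each minimum richness up to ten species, because filtering mainly tests whether rankings hold. Stop if presences or absences become scarce.
2. Compare the proportions of rich and poor sites predicted suitable within each class, because even rich sites lacking kudu can concentrate in suitable cells.
3. If they do, anticipate lower specificity, true skill statistic and AUC, since easy true negatives disappear. Sensitivity and precision may rise. Verify these directions, as supporting evidence is limited.
4. Log counts and prevalence, because higher prevalence lifts precision without added skill.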